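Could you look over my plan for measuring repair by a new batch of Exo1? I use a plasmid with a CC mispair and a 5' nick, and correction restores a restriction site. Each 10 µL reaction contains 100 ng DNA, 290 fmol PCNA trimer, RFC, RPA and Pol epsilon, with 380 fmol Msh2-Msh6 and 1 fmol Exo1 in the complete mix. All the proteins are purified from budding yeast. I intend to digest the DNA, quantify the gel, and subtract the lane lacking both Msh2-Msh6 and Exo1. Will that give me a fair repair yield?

Yes, that subtraction is reasonable for your mixture.

It goes wrong when the reaction contains abundant Pol delta, which can restore the site by displacing the nicked strand past the mispair, leaving a flap that slows one fragment. Msh2-Msh6 suppresses that synthesis through its PCNA interaction, without needing to bind the mispair. At a slight molar excess over PCNA, product nearly disappears until a nuclease is added, so the polymerase-only lane overstates the background.

Your proteins are at about that ratio, but your polymerase is Pol epsilon, which does not displace strands in this assay. There is no displacement signal for Msh2-Msh6 to remove, and you can proceed in the ordinary way.

1. Prepare one master mix of DNA, Pol epsilon, PCNA, RFC and RPA in your usual reaction buffer with ATP and dNTPs.

2. Divide it into tubes receiving no addition, Msh2-Msh6, Exo1, or both. Match the storage buffer across tubes. The single omissions show whether repair depends on each protein. If you have a trusted Exo1 batch, include a complete reaction with it.

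3. Incubate all tubes for the same time, stop them, purify the DNA and digest it with the diagnostic and linearizing enzymes. Digest a plasmid with an intact site alongside to confirm complete cutting and mark the expected fragment sizes.

4. For each lane, divide the summed intensity of the two product fragments by the summed intensity of those fragments and the linear plasmid. Use an unsaturated image.

5. Subtract the fraction cut in the tube with no addition from the fraction cut in the complete reaction. Repeat with independently assembled reactions and report the mean and spread.

Expect little or no product with either no addition or Msh2-Msh6 alone, and two normally migrating fragments in the complete reaction if the new Exo1 is active.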